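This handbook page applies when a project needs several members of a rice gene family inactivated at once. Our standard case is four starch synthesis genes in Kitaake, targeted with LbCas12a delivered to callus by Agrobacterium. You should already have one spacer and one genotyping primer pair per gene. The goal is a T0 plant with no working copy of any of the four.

1. Give the nuclease and guides separate strong Pol II promoters, and flank every crRNA with hammerhead and HDV ribozymes. Near-complete biallelic editing depends on having both features.
2. Join the units in tandem by Golden Gate. Do not substitute a compact array with terminal ribozymes. Although Cas12a processes arrays, expect only a minority of those lines to be fully biallelic, even with a dedicated ubiquitin promoter. A single U6 promoter also performs poorly.
3. If size is limiting, put the nuclease and an array ending in an extra direct repeat on one transcript. This saves space but yields fewer complete knockouts.
4. Score each site as wild type, monoallelic, biallelic or chimeric, confirming digests by amplicon sequencing, because an edited plant may retain a working allele.
5. Measure f, the fraction biallelic everywhere, in at least 30 independent lines. This check matters because the advice rests on few guide sets at 32 °C, and other labs report mixed results.
6. Thereafter, regenerate at least ln(0.05)/ln(1-f) lines, which gives a 95% chance of recovering a fully biallelic plant.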